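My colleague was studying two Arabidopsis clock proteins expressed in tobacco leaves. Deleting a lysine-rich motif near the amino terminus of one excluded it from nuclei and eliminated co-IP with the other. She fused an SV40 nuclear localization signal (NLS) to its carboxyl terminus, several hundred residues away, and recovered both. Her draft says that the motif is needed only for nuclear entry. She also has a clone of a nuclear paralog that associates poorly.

The sequence she added is a short basic cluster, just like the one she removed. It could therefore have restored a binding feature along with import. This mimicry is unproven, but several hundred residues of separation do not exclude it, and the draft should call the binding role unresolved.

She should return to the intact protein without the SV40 fusion and locate the motif's four-residue classical core. Importin is least demanding at the third residue, so she should replace that one with alanine and, separately, with its counterpart from the paralog's NLS. Each mutant needs imaging, followed by co-IP next to wild type and the deletion. Weakened association despite normal nuclear accumulation would overturn her sentence, whatever the rescue showed. Normal association would leave the other three residues untested.

For supporting evidence, she can convert the paralog's NLS into her motif and check that its localization holds. She should try each candidate site, because an adjacent fold may block access. Gained association would strengthen the case, whereas no gain would say little.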